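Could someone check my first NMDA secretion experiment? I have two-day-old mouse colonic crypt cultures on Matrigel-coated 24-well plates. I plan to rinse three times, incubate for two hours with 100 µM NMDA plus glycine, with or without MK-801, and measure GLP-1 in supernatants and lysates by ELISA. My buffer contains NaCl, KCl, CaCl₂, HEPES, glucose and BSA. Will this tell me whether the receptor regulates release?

Your recipe has no magnesium, so add 1.2 mM MgCl₂ for the rinses and the incubation. Going without does relieve NMDA receptor block, but you risk rinsing away your cultures. Established crypts can let go quickly even with calcium available, possibly because integrin binding depends on Mg²⁺. Protocols written for GLUTag cells can mislead you, as those cells manage without it.

The evidence is only an unquantified observation from one lab, so test your own cultures before going lower. Keep the rinses at 1.2 mM and give spare wells the full two hours at 1.2, 0.6, 0.3 or 0.1 mM. Photograph and count the same fields at both ends. Pick the lowest concentration that equals 1.2 mM for attachment, LDH leakage, basal GLP-1 and the forskolin/IBMX response.

In the real experiment, look at the wells again and spin down floaters. Lost cells shrink the lysate and can masquerade as greater percentage secretion. If NMDA does nothing, remember that the remaining Mg²⁺ could be hiding a response.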